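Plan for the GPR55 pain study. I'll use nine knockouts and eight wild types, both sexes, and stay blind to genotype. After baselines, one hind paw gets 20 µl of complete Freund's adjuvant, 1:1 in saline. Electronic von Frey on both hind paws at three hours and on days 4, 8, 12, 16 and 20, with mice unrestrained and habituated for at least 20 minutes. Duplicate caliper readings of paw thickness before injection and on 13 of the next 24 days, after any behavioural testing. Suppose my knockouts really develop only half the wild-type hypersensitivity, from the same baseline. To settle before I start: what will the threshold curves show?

Could all that caliper handling cause enough stress-induced analgesia to hide the difference? That effect generally fades within minutes to an hour or so. Calipers come after von Frey, so the last measurement will usually be a day or more behind each test, and the mice settle for 20 minutes first. Both genotypes get the same brief handling, so it shouldn't erase a twofold difference.

From a shared baseline, injected-paw thresholds will fall by three hours, stay low over the early test days, then probably drift back up. Uninjected paws should stay near baseline. Allowing for scatter, the knockout curve will sit above the wild-type curve, dropping about half as far.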